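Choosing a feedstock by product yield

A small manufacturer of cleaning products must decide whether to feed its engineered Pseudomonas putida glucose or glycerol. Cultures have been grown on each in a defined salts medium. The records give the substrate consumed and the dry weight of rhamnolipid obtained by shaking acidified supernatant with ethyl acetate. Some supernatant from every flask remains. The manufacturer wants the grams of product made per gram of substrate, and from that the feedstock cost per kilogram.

Before calculating a yield, establish how much of the product the extract contains. During extraction, a layer called the interphase can form between water and solvent. It is probably protein and peptide that traps rhamnolipid, and it can cost half the product or more. If the two broths suffer different losses, the poorer feedstock may appear better.

The chief control is pH. The layer is smallest near pH 3 in minimal medium and grows both in stronger acid and toward neutrality. A record saying only "acidified" is therefore insufficient. Repeat the work on the stored liquid.

1. Measure rhamnolipid in each supernatant by HPLC. Concentration times the volume to be extracted gives the starting mass, S.
2. Titrate to pH 3.0 with HCl. If the reading falls further, restore it with NaOH before any solvent goes in.
3. Add 10 mL of ethyl acetate per 50 mL, and shake at about 250 rpm for 30 minutes at room temperature.
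4. Centrifuge, examine the boundary and read both phase volumes, as the water takes up some solvent.
5. Draw off the clear upper phase, retaining any interphase.
6. Assay both phases and use their measured volumes to find the aqueous mass, A, and organic mass, O.
7. Calculate recovery, O/S, and removal, (S − A)/S. The gap estimates the trapped fraction. Removal can be virtually complete while recovery is poor.

The value of 3 comes from a single system, and the exact optimum is unknown. Check each broth in triplicate at pH 2, 3, 4 and 5, selecting the highest O/S with the cleanest boundary.

Now divide S by the substrate consumed in the same culture volume to obtain the biological yield. Substitute O, at the selected pH, for the recoverable yield. Substrate price per kilogram divided by recoverable yield gives the feedstock cost per kilogram of extracted product.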